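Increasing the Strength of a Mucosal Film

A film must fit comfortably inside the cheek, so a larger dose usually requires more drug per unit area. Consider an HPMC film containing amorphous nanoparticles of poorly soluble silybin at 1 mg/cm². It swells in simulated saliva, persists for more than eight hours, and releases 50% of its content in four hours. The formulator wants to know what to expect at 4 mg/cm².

Most people first apply Higuchi scaling, in which released mass grows with the square root of loading. This predicts 1 mg/cm², or 25%. The cautious alternative holds released mass at 0.5 mg/cm², or 12.5%. Both estimates can be severalfold too high, because the absolute mass released can fall.

Amorphous nanoparticles dissolve quickly. When many are confined in a lasting gel, supersaturation is thought to build until the drug precipitates, despite HPMC's reputation for inhibiting crystallization. The evidence is limited, and no threshold loading or disintegration time is established.

Release must therefore be measured at the target loading, alongside the original and an intermediate loading. Confirm that the medium can dissolve the entire dose, time disintegration, and compare complete curves as percentages and as mass per area. If the mass falls, examine the residue by assay and X-ray diffraction.

The first remedy is a matrix that disintegrates faster, such as hydroxypropyl or pregelatinized starch, which can raise release from a few percent to more than half. Plasticizer changes and minor polymer additions leave the persistent gel in place and deserve low priority.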